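Streptomycin is applied to leaves to stop chloroplasts making the proteins that repair light damage. It also delays clearance of the protective pigment zeaxanthin, possibly because the clearing enzyme responds to stalled repair. A treated leaf therefore differs from its control in more than the intended way.

Aminooxyacetate is given to bacteria to suppress an enzyme that produces hydrogen sulfide. Cultures can instead release more gas, probably because related enzymes that consume sulfide are inhibited. The mechanisms differ, but in each case an inhibitor's influence extends to a neighbouring process.

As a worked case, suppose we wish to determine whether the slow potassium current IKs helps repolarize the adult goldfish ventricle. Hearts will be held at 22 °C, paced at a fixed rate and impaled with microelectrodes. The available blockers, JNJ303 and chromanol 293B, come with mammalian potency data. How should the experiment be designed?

Whichever blocker is chosen, its specificity is being borrowed from another system. An unrecognized action will enlarge the apparent contribution if it pushes the readout the same way as the intended one, and conceal it otherwise. Action potential duration, like sulfide release, is a balance of opposing flows. Reducing another outward current or enhancing an inward one could suggest IKs where there is little.

Zebrafish show why this deserves testing. JNJ303 scarcely inhibits their Kv7.1/KCNE1 channel, with an IC50 above 100 µM, but 10 µM prolongs their action potentials, probably off-target. Goldfish may or may not behave alike.

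Record durations at 25% and 80% repolarization for 30 minutes, alongside time-matched controls. IKs block should increase the difference between them. Next, suppress the parallel current IKr with E4031, starting at 10 µM, and add the blocker once the baseline settles. Its effect should grow. Finally, test potency on expressed goldfish channels, and credit IKs only if all three results agree.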